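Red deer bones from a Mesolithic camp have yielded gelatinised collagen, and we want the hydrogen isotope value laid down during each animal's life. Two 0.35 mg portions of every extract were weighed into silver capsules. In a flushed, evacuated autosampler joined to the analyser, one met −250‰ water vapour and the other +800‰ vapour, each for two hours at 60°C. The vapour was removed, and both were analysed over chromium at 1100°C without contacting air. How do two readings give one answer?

Each reading mixes two pools. A fraction f of the hydrogen exchanges with the vapour and takes the value δex. The remainder keeps the value we want, δn. Mass balance gives:

δtotal = f × δex + (1 − f) × δn.

The exchanging pool has an isotope ratio α times that of the water, so in delta notation:

δex = α(δwater + 1000) − 1000.

Both portions share f and δn. Subtracting their balances therefore cancels δn and leaves:

f = (δheavy portion − δlight portion) / [α(δheavy water − δlight water)].

State your α, although using 1.08 instead of 1 moves f by only about half a percentage point. Then rearrange the first equation, using either portion with its own water:

δn = (δtotal − f × δex) / (1 − f).

What matters most is that f describes how much hydrogen responded to this particular procedure. Online treatment at 60°C for two hours gives about 0.06, with a range of roughly 0.05–0.10. The deer portions should thus differ by around 0.06 × 1050, or 60–65‰. The often quoted 17–25% would predict about 180–260‰, and even half of that would make a sound run look incomplete. Those figures derive mostly from offline work, where re-adsorbed vapour may add to the apparent exchange.

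The equations also show the cost of borrowing f. Take α = 1 and a true δn of 0‰. With 6% exchange, the light portion reads −15‰. Correcting it with 20% gives (−15 + 50) / 0.80, which is about 44‰ too high.

Calculate f for every deer, and judge the run by open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen. Fractions near zero call for checking vapour delivery, and those well above 11% for checking moisture or contamination.

The moisture explanation is unproven, and results vary among laboratories. Confirm the 6% with your own pairs, and do not carry it over to hotter or offline treatments.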